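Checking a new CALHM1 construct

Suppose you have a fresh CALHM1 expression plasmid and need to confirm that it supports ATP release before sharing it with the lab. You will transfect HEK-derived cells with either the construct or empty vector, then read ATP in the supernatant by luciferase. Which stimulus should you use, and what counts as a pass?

Use brief calcium removal. That trigger misleads with mouse CALHM6, for which it reveals no release even though the protein contributes during three hours of macrophage stimulation. This construct encodes CALHM1, which does respond, so the usual assay applies.

1. Plate construct and vector cells at equal density, because cell number affects background ATP.
2. Rinse gently, since rough handling can itself release ATP.
3. Give half the wells of each group calcium-free buffer with chelator for the usual brief exposure. Keep the others in calcium-containing buffer to provide a baseline with the same handling.
4. Read the supernatants against ATP standards made in each buffer, because buffer composition affects luciferase.
5. Subtract the vector cells' rise on calcium removal from that of the CALHM1 cells. This removes release that would occur without the channel.
6. Compare LDH release, because unequal lysis would mimic channel activity. Similar values exclude only gross differences.

Pass the construct if calcium removal produces a reproducibly larger rise in CALHM1 cells without signs of extra lysis.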